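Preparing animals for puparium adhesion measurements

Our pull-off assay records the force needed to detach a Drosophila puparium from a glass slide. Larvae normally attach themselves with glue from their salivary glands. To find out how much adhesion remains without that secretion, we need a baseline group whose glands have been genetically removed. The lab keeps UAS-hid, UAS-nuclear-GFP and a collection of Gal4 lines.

Larvae without salivary glands can pupariate on soft food, provided the ablation spares their vital tissues. AB1, C147, T155 and 34B are listed as gland drivers, yet yield no surviving larvae with hid, probably through expression elsewhere.

1. Select GawB-derived hsp70-Gal4 and omit heat shock. This construct is already active in the glands in every instar.
2. Check a nuclear GFP cross at each instar, since any signal outside the glands marks tissue at risk.
3. Mate the driver to a combined hid and GFP stock, so that remaining gland cells can be seen.
4. Rear at 25°C, and keep even the slides below 30°C. Heat stress can trigger body-wide Gal4 expression.
5. Supply fresh yeast paste, roughly 1:1 dry yeast to water, and prevent drying. Saliva is thought to lubricate food.
6. Compare larvae with reporter-only controls and accept only those without detectable glands, because remnants could contribute glue.
7. Run a pilot, because the yield is not established. Divide the required puparium count by the lower confidence limit of the pupariating fraction to get the minimum number of hatchlings.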